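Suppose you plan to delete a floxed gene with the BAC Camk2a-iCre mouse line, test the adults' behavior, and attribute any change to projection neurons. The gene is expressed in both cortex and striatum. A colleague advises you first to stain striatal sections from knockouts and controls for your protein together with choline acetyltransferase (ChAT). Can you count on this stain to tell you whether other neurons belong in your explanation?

Yes, for cholinergic interneurons. The stain shows whether they have lost the protein and whether they are still there. Establishing that they cause a behavior takes a further experiment.

The precaution matters because this line recombines in roughly 80% of striatal cholinergic interneurons as well as in projection neurons. Expect this in the rostral dorsal striatum by four to five weeks of age. The interneurons make up under 2% of striatal neurons, so they are easily overlooked without a marker of their own.

1. Cut matched sections from knockouts and Cre-negative littermates, and stain them together for ChAT and your protein.
2. Count ChAT-positive and protein-positive cells separately per square millimeter, and note which carry both signals.
3. In controls, find f, the fraction of protein-positive cells that are cholinergic. In a Cre reporter cross, find r, the fraction of cholinergic cells labeled.
4. Compare the knockout count with the predicted remaining fraction, 1 − f × r. This assumes that other expressing cells are spared and old protein has cleared, and it is approximate because loci differ in recombination efficiency.
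5. Read the two stains together. Loss of protein from ChAT cells, with ChAT density preserved, indicates deletion in surviving interneurons.

If neither the interneurons nor their precursors ever express the gene, you can leave them out of your explanation. If they lose the protein, treat them as possible contributors, and try cortical viral Cre or ChAT-Cre as a first way of separating the populations. ChAT-Cre also recombines elsewhere, including in over 90% of basal forebrain cholinergic neurons, so check for your gene in cholinergic cells outside the striatum. If it is expressed there, use a striatum-restricted manipulation or local rescue before assigning the behavior to striatal interneurons.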